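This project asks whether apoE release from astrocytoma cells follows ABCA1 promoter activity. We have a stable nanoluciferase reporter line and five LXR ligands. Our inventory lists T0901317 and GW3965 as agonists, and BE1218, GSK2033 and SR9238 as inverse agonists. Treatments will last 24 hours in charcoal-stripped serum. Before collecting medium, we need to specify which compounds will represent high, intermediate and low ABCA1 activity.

Closely related LXR ligands can move one promoter in opposite directions, because they favour different receptor-coregulator complexes. BE1218 can partially induce an astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress. The inventory labels could therefore put an inducer in our low group. We will provisionally treat BE1218 as intermediate and fix all groups by measurement.

1. We will run concentration-response curves in our own line and medium, alongside vehicle and T0901317. Initial concentrations will not exceed 1 µM, since some ligands, including SR9238, can spuriously activate nanoluciferase readouts above that.

2. We will calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Plateaus near 100 will identify full agonists, lower positive plateaus partial agonists, and negative values suppressors. The response at the working concentration will decide group membership. Differences within replicate error will remain unranked.

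3. As supporting evidence, we will measure recruitment of the coactivator SRC1 to each isoform by TR-FRET. LXRβ potency is the better guide to cellular ABCA1 potency. Efficacy will come from cells, because full recruitment can accompany partial induction.

4. Non-recruiters will be retested against 3 µM 24-hydroxycholesterol to detect antagonism. Corepressor assays alone will not determine direction, since SR9238 displaces corepressors as agonists do, yet suppresses transcription.

5. We will check assignments against endogenous ABCA1 transcripts and viability before comparing apoE release.

Compounds that read below vehicle will be reported as suppressors, because antagonism of endogenous sterols remains possible in stripped serum. Attribution to LXR will be cautious, as T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.

The evidence for BE1218 as an inducer is limited to tumour lines and conflicts with earlier reports. Extending our assignments to primary cells, other promoters or animals will require rechecking them. Hepatic lipogenesis would need its own assay.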